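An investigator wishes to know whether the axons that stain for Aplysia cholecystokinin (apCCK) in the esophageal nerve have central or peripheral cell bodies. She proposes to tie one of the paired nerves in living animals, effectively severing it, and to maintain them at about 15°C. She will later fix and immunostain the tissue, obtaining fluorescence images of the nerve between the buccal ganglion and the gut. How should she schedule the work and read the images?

Under these conditions, the tie reveals itself through reduced apCCK staining on the ganglion side, while the gut side neither gains nor loses a detectable amount.

**Question 1. When should she fix the tissue?**

She should fix it three days after surgery. Going by bench experience, a single day produces no change and a second gives inconsistent outcomes, so an earlier sample could wrongly suggest that the tie had no effect.

**Question 2. What should she measure, and why is inspecting the knot insufficient?**

She should measure mean pixel intensity on each side of the tie and compare both values with the intact nerve, imaged at identical settings. Looking for accumulated peptide at the knot would miss the signal. The intact nerve shows how bright each segment would normally be, which lets her recognize a loss.

**Question 3. What follows if only the ganglion side fades?**

That segment has been disconnected from the cell bodies supplying most of its stained axons, which points to the gut as their source. She should confirm this by backfilling toward the gut with biocytin in several preparations and immunostaining for double-labeled neurons.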